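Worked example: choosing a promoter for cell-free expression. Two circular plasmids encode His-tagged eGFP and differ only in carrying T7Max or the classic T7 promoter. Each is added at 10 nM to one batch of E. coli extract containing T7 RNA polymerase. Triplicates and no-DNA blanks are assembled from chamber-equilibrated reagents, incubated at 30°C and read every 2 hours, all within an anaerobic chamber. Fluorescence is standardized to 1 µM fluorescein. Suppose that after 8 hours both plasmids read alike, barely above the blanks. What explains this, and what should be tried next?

I start with what the reader detects, which is mature eGFP chromophore. After the protein folds, three residues must cyclize and undergo dehydration and oxidation, and that oxidation requires molecular oxygen. Here the reagents were equilibrated in an anaerobic chamber and the plate never leaves it. Trace oxygen might mature a little protein, but most would stay dark. Extract autofluorescence supplies the background, while fluorescein needs no maturation, so a good standard only tells me that the optics work.

What would I see if no protein had been made? I would see almost exactly the same thing. That matters because some extract systems regenerate much of their ATP by respiration, so anoxia could also lower the yield. Systems fed phosphoenolpyruvate or a similar substrate can make ATP without oxygen, so I wouldn't assume that synthesis has stopped. Inactive polymerase or poor extract is possible too, but I don't need either to explain the result, since even excellent expression would be nearly invisible.

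Could the promoters simply be equally strong? They might give similar yields at 10 nM DNA if translation is limiting, but that would ordinarily produce two bright signals.

My reading is that lack of oxygen has prevented eGFP maturation, and these data cannot rank the promoters. I would take aliquots at each time point, stop translation with chloramphenicol, and shake them in air alongside the blanks until fluorescence plateaus, allowing roughly one to a few hours. A rise would reveal protein made inside the chamber. An anti-His blot would check synthesis independently of fluorescence, and a parallel aerobic reaction would test the extract and plasmids. I would then compare promoters using the matured samples, or use an oxygen-independent reporter, such as iLOV or FAST with its fluorogen, if live anaerobic readings are essential.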